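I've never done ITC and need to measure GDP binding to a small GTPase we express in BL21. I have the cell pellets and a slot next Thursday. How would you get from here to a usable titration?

The main job is removing the GDP that small GTPases bring with them from BL21, since occupied protein gives almost no signal. Assuming a His tag, I'd do this:

1. By Monday, purify by nickel affinity and gel filtration, keeping 5 mM MgCl2 and 10 µM GDP present. Aim for 5 to 10 mg.
2. Trial the stripping on a small portion. Remove magnesium and free GDP, incubate with 10 mM EDTA and 200 mM ammonium sulfate for an hour, then desalt and repeat. If GDP persists, use bead-bound alkaline phosphatase without EDTA, and remove it completely.
3. Heat-precipitate an aliquot and check the supernatant for nucleotide by HPLC or absorbance at 253 nm.
4. Strip the rest on Wednesday and keep it cold, because empty GTPases aggregate. Dialyze into 25 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2, 0.5 mM TCEP and 5% glycerol.
5. Dissolve GDP in that dialysate, check the pH, and quantify it using 13,700 per molar per centimeter at 253 nm.
6. On Thursday, spin the protein and titrate 200 µM GDP into 20 µM protein at 20 °C, using nineteen 2 µL injections for a 200 µL cell. Include a GDP-into-buffer control.

Low stoichiometry suggests leftover GDP or damaged protein. An abrupt step means binding is too tight to fit, which is common here. You still get enthalpy and stoichiometry, but use mant-GDP kinetics and competition for the affinity.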